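A large lesion on a resistant canola seedling usually means that the blackleg fungus has overcome the resistance gene. Yet some plant lines express that resistance weakly, for reasons still unknown. More generally, a shortcoming in the testing standard can be recorded as a talent of the thing tested.

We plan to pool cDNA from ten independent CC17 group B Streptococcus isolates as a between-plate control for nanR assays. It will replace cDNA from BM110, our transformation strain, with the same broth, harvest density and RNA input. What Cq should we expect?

Our expectation comes from a single convenient stock, and its deficiencies will make normal material seem excessive. BM110 corresponds to the weak canola, and the pool to the wrongly accused fungus. Here, though, the cause is known and can be screened for. BM110 lacks SagCOH1II, a restriction-modification system that blocks transformation and raises nanR through methylation in about 90% of CC17 isolates. Expect a lower Cq from the pool, which could be mistaken for overloading.

1. Screen the isolates by PCR, expecting about nine carriers.
2. Confirm that carrier DNA resists an enzyme blocked by this methylation.
3. Measure the gap with cDNA dilution series from one carrier and BM110. Each doubling removes one cycle at full efficiency.
4. Dilute the pool accordingly, and set its acceptance limits from its own runs.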